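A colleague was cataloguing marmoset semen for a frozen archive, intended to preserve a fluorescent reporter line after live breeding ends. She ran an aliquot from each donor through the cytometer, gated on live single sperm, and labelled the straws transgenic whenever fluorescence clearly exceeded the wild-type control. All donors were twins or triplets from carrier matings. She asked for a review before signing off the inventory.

Confirm every donor by transgene PCR on both sperm and blood-depleted fibroblasts before accepting these labels. Marmoset littermates exchange blood stem cells, and a carrier's non-transgenic brother can have substantially fluorescent sperm, so some straws might never restore the line. How often this happens is unknown. Blood or untreated skin would also mislead. Culture skin fibroblasts, freeze and thaw them, and reculture for at least five days before PCR, including host-gene, positive and negative controls. Archive donors positive in both samples, exclude double negatives, and settle doubtful results using purified sperm.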